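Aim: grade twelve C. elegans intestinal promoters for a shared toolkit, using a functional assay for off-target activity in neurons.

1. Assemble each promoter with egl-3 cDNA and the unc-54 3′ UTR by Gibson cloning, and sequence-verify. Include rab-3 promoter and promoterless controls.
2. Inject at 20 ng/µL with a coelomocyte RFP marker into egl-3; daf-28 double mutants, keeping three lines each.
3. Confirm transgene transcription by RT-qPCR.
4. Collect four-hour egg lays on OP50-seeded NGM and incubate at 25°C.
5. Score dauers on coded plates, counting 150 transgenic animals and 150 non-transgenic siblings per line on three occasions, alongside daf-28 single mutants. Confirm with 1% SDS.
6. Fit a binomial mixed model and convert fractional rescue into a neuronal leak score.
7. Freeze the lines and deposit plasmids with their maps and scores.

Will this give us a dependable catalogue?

Dauer frequency reports the whole animal's hormonal state, so the score depends on whether EGL-3 can alter that state only from neurons. EGL-3 is a proprotein convertase whose products are secreted and act at a distance. The intestine is itself an endocrine tissue, making insulin-like and other peptide precursors, some with suitable cleavage sites. Convertase expressed there from a multicopy array could process them and shift dauer entry. Reports are mixed, with intestinal convertase rescuing some phenotypes and failing to rescue others. A perfectly specific promoter could therefore rescue, and your strongest intestinal promoters might be labelled the leakiest.

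The controls do not separate these explanations. The rab-3 construct shows that neuronal expression can rescue, but says nothing about whether intestinal expression can too. The promoterless construct measures backbone activity, and although the unc-54 3′ UTR can favour some posterior gut expression, that hardly models a strong intestinal driver. Whole-animal RT-qPCR cannot locate the transcript. A low score is also ambiguous, because leak into neurons irrelevant to dauer could go unnoticed.

Other concerns are better covered. Array mosaicism and copy number will add scatter, but three lines and non-transgenic siblings should expose it. The daf-28 single mutants and rab-3 lines will show whether there is a usable rescue window at 25°C, and SDS resistance guards against counting slow larvae as dauers. These make the counts trustworthy without identifying the tissue responsible.

I am fairly confident that the catalogue risks misleading its users, although I cannot say how large intestinal rescue would be. I would make two changes before depositing scores. First, add an SL2-linked nuclear GFP to the constructs and base the grades on its overlap with a pan-neuronal nuclear marker, which also helps exclude gut granule autofluorescence. Second, pilot the dauer assay with a strong intestinal construct, with and without verified neuron-specific Cre excision of its cDNA. If rescue survives excision, drop the functional leak score. If rescue is absent or disappears, keep the score as supporting evidence for leak in dauer-relevant neurons.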